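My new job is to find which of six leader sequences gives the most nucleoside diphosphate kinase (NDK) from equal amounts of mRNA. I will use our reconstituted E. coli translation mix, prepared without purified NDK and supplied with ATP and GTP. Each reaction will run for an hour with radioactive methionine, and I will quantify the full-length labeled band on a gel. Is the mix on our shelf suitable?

Seeing a mix without added NDK reminds me that the activity may still be present. Trigger factor preparations can carry high NDK-like activity that resists stringent repurification. When a result has to depend on the activity of newly made NDK, that calls for omitting trigger factor, repurifying the other proteins and washing the ribosomes.

But what am I actually measuring? It is radioactive methionine built into a polypeptide during the reaction. Any enzyme that arrived with a purified component was made beforehand and has no label. Whether it is host NDK or adenylate kinase, it cannot contribute to my radioactive band. All six reactions also draw on the same mix, and nothing in the comparison requires them to start free of kinase activity.

This is ordinary protein expression, which works without extra cleanup. I will use the shelf mix as it is, trigger factor included, run the six leaders side by side in the usual replicates, and choose the one that gives the strongest full-length band.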